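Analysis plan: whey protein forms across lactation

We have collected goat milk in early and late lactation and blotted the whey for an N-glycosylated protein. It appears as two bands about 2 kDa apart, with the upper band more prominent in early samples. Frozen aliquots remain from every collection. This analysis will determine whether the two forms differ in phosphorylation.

The customary first test would be a phosphatase digest with a control phosphoprotein, alongside a separate PNGase F digest. We will not stop there, because bands that withstand each enzyme can still merge under both. The control demonstrates activity, but cannot show that our protein's phosphate is accessible or that its removal is visible with glycans attached.

Each sample will be denatured, treated with nonionic detergent to counter SDS, and divided among mock, phosphatase-only, PNGase F-only, and combined reactions. Deglycosylation will come first. All reactions will share buffers, cofactors, protease inhibitors, and incubations.

The primary comparison will be band spacing after PNGase F alone versus the combined reaction. Merging that depends on phosphatase will be scored as probable phosphorylation if signal is roughly conserved and phosphatase inhibitors prevent it. Merging with PNGase F alone will be attributed to N-glycans. Persistent pairs will be examined for other causes, without excluding resistant phosphate.

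Support for this design is limited and does not extend to endogenous proteins, so we will check assignments by mass spectrometry.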